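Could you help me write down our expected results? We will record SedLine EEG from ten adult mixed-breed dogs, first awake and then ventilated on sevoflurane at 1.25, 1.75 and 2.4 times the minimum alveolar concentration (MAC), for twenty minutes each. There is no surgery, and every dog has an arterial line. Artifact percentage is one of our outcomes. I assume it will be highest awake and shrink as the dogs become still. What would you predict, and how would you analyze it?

I would change your prediction for the highest dose. Heavy suppression is likely there, and SedLine sometimes labels nearly flat EEG as artifact even when nothing moves.

1. Predict movement and suppression separately. Expect moderate artifact awake and almost none at 1.25 MAC if the EEG is continuous. The middle dose is uncertain. At 2.4 MAC, allow for an average well above the awake value, perhaps a third to a half of the recording.

2. Run a pilot to locate the onset of heavy suppression and see whether it is flagged. Export artifact, suppression ratio, muscle activity and raw EEG on one clock. The evidence behind my forecast is slim, and with isoflurane or propofol, artifact at peak suppression can average below the awake value. Nobody knows why.

3. Summarize every dog at every dose before averaging, because individuals may differ by tens of percentage points. Vary dose order if feasible, and log time and blood pressure, which can change along with depth.

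4. Plot each dog's artifact against its suppression ratio and muscle activity. Never estimate one index from another, since an almost completely suppressed trace can carry little artifact.

5. Read the flagged waveforms, which is the step that matters most. A nearly flat line with little muscle activity and acceptable impedance points to suppression, so check the vaporizer and arterial pressure. Strong muscle activity points to movement, and poor impedance to an electrode.

6. Test suspected cases by leaving the electrodes alone and watching whether artifact falls as continuous EEG returns. Also calculate 100 × suppressed time / total time from the trace and compare it with the displayed ratio.

7. Do not reject epochs on artifact percentage alone, or you may lose your deepest periods and understate suppression. Tabulate the data lost per condition, and present the analysis both with and without exclusion.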